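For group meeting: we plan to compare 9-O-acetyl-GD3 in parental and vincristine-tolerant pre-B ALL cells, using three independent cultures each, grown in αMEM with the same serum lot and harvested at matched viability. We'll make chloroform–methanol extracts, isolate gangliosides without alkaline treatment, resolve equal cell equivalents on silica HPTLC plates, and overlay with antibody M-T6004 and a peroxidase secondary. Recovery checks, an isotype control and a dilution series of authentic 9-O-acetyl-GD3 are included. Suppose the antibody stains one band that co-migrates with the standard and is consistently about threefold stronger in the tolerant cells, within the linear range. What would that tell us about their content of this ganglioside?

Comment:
The natural reading is that tolerant cells hold about three times as much 9-O-acetyl-GD3, so we should ask what else could darken that band. M-T6004 recognises an O-acetylated disialyl group, which other gangliosides can also carry. That would complicate staining of whole cells, but we are separating the lipids first, and relatives with longer sugar chains should run behind the standard. A single co-migrating band, with a clean isotype control, leaves little room for a different molecule.

The acetyl group itself deserves more thought, because it can be lost or can migrate from position 7 to position 9. If tolerant cells were rich in 7-O-acetyl-GD3, our handling might convert some into the antigen we measure. However, base is the main driver of both reactions, and we have left out alkaline treatment. Some slow migration remains possible, but creating a threefold difference would take a large pool of the other isomer, mostly in one line, converting extensively under mild conditions. Nothing here suggests that, and our recovery checks cover unequal losses.

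Could the medium or the state of the cultures be responsible? Cells do take up serum gangliosides, but both lines see the same lot, and matched viability makes a differing contribution from dying cells unlikely. Vincristine-tolerant cells might be larger, which would give them more membrane. Since we load equal cell equivalents, though, that would help explain a higher content per cell without making the measurement wrong. The standard series also shows that signal tracks amount over the range we are using.

We can therefore say with good confidence that the tolerant cells contain roughly threefold more 9-O-acetyl-GD3 per cell than the parental cells under these culture conditions, reproducibly across three cultures. That figure describes the total extractable pool, leaving open where it sits in the cell and whether it contributes to tolerance. For the question of content, we should run the comparison as designed and report it that way.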